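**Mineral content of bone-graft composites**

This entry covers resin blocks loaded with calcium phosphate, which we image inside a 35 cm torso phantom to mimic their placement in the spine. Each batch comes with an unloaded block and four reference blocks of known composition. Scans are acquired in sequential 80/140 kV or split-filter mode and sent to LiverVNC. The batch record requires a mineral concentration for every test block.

The torso phantom is much wider than the head size that LiverVNC assumes for an entered ratio, so it triggers an adjustment designed for iodine. For calcium, expect incomplete subtraction and readings roughly 20% short in sequential mode, or possible saturation at either HU extreme in split-filter mode.

1. Scan the references at 35 and 20 cm in your chosen mode. Widening can raise sequential ratios but lower split-filter ratios, so the direction must be measured.
2. Fit low-energy against high-energy HU and enter the 35 cm slope, because it matches the test geometry.
3. **Deselect the iodine beam-hardening correction.** The slope already accounts for size.
4. Use fat and resin as bases, so the matrix is not mistaken for mineral.
5. Calibrate enhancement against concentration at 35 cm, because that conversion also depends on size.
6. Check virtual non-contrast values against the unloaded block. A growing excess with loading signals too high a ratio, and a growing deficit signals the reverse.

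Repeat for new formulations or software, since the supporting evidence covers only one setup.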